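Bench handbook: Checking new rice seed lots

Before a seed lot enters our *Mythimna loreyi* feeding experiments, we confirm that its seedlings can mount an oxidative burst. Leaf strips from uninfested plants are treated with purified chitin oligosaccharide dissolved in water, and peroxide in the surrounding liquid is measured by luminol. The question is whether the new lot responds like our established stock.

Dialysis is called for when crude caterpillar secretions enter a leaf assay and suppress luminol light. These tubes receive only purified chitin oligosaccharide, so follow the ordinary procedure.

1. Rest the strips on water to let the cutting response subside.
2. Take a baseline, then add the elicitor directly, keeping water controls to show background release.
3. Follow both lots over the same time course so that their responses are comparable.
4. Convert counts with H2O2 standards, subtract baselines, and compare each lot's increase over its controls.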